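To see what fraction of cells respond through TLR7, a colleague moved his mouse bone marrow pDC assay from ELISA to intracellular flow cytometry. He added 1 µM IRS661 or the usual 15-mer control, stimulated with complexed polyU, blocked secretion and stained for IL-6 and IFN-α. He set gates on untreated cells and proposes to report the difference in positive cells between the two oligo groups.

That difference could credit IRS661 with blocking a response that the control helped create. The 15-mer can induce both cytokines and enhance polyU-driven IL-6 while scarcely altering polyU-driven IFN-α. Evidence is limited, but changing instruments does not remove the risk. He should substitute an IRS661 scramble of equal length, composition, backbone and concentration. He should then stain both cytokines after vehicle, scramble or antagonist treatment in medium, transfection reagent alone and complexed polyU. The scramble is usable only if staining remains at baseline without agonist and is neither above nor below vehicle with it.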